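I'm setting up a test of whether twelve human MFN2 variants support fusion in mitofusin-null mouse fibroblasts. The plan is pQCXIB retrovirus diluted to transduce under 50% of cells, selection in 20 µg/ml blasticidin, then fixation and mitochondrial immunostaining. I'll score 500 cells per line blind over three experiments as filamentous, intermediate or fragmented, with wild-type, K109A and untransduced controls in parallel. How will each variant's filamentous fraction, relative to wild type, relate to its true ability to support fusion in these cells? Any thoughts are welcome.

Let's start with what makes a filament. Without mitofusins, fission is unopposed and mitochondria fragment, so any tubules we recover depend on the MFN2 we put back. Untransduced cells, kept off blasticidin, and K109A give us the floor.

Could we be reading protein dose instead of activity? Too little MFN2 would under-rescue, and a large excess can clump mitochondria. But below 50% transduction, roughly 70% or more of transduced cells carry one provirus. Every line uses the same promoter, selection requires expression of the shared transcript, and pooling averages over integration sites. To mistake an active variant for a dead one, we'd probably need a severalfold difference between pools, which this delivery is unlikely to create. An unstable variant could still run low, but that is a real defect, and an MFN2 blot would identify it.

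We might also worry that three categories saturate, since a cell can look filamentous with somewhat reduced fusion. That could hide a mild defect, but it won't reverse the broad ranking.

So we should expect the relative filamentous fraction to track each variant's ability to support fusion in these cells. Competent variants will resemble wild type, inactive ones will resemble K109A, and partial ones will fall between, with more intermediate cells. We can go ahead, reading the result as a graded measure rather than a literal fusion rate.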